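"Dying cells don't activate the stress pathway" is the tempting misreading of fly larval tissue after a long pulse of induced cell death and a recovery period. Only survivors show the pathway's reporter strongly. With a shorter pulse, dying cells show it too, so late stages of death probably deplete it.

What carries over to other fields is that a signal need not grow with the severity of an insult. It may be weakest where the effect is greatest.

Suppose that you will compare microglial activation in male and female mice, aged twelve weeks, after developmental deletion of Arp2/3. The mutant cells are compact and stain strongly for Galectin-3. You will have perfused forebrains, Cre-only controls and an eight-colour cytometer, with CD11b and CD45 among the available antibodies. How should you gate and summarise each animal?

Notice that the cells must be found through molecules that their condition could suppress. Those most changed may then go unseen.

| Fly tissue | Mouse brain |
|---|---|
| Induced death | Arp2/3 loss |
| Stress reporter | CD11b |
| Dying cells overlooked | Dim microglia excluded |
| Response credited only to survivors | Phenotype judged too mild |

The match is one of pattern only. The microglial cause is unknown, and the fix lies in gating, whereas the fly's lies in timing.

**Learn this:** on evidence from one model, these microglia can look reactive yet stay CD45-low, separating into CD11b-high and markedly CD11b-low populations.

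**Do this:** gate live CD45-positive singlets without CD3, CD19, Ly6C or Ly6G. View all CD11b values before setting thresholds. If the CD45-low band splits, gate both parts. A single median conceals the split, so report low/(low + high) for every mouse, with both markers' intensities in each gate.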